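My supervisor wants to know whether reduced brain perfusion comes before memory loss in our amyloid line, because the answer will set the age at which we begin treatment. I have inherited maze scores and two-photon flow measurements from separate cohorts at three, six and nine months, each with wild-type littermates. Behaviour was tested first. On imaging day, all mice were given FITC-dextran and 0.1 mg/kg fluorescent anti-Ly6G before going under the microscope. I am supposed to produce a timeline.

My first thought was to find the earliest age at which each pair of curves separates. But the mice ran the maze without antibody and were imaged with it. A dose too low to deplete neutrophils can still raise flow in amyloid mice, probably by weakening the cells' grip on capillary walls. The littermates got it too, but they have hardly any plugs to clear. An early deficit could have been partly erased, leading me to date its onset too late and conclude that memory fails first.

What I need most is untreated flow at each age. I will look for pre-injection scans and, failing that, ask for fresh animals. In those, I will record resting flow and count motionless shadows in the dextran before adding anti-Ly6G to identify the cells. Any stall counts or durations after that may be too low.

I also cannot assume that our line responds. The evidence at this dose is slim, and labs have had differing results. I will follow fixed regions in both genotypes from baseline to the end of our normal session, include vehicle-injected mice for drift, and test whether treatment interacts with genotype. Stalling may change with age, so each age needs its own calibration.

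Then I can revisit the inherited data. If d is the recorded fractional deficit, and a and w are the antibody's fractional effects in amyloid and wild-type mice, the untreated deficit is about 1 − (1 − d)(1 + w)/(1 + a). I will bootstrap over mice to carry through all three uncertainties, and check each estimate against the calibration cohort's own baseline gap before drawing the timeline.

If no animals are available, I will not import somebody else's factor. I will label the curve as measured after anti-Ly6G and explain that the real deficit is probably larger and may begin earlier.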